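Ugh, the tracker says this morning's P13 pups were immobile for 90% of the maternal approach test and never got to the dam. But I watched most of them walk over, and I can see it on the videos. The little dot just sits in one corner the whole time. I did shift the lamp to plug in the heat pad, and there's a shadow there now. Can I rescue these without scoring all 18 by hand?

Yes, you can very probably rescue them by retracking the videos. The tracker has almost certainly locked onto the new shadow, mistaking it for a dark pup.

Work on a copy of the experiment, and first replace the background reference with one that includes the shadow. Use an empty frame recorded after you moved the lamp, or a median of frames in which the pup is in different places. Then set minimum and maximum object sizes around the pup's size, and adjust the threshold until only the pup is picked up. If the dot still sticks, mask that corner, provided the pups never enter it. Check also that the dam isn't being detected instead.

Try the settings on three videos, including one where the pup goes near the shadow, and compare the arrival times with a stopwatch. If they agree, run all 18 with the same settings and skim the tracks for jumps. Expect some trouble when pup and dam merge, so define arrival as entering a zone just in front of her.

If retracking fails, score only latency by hand, blind to group. You can stop each video at first contact, so it should take about an hour or less.

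Before the next session, tape the lamp in position and run a short tracking test with a dark dummy pup.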